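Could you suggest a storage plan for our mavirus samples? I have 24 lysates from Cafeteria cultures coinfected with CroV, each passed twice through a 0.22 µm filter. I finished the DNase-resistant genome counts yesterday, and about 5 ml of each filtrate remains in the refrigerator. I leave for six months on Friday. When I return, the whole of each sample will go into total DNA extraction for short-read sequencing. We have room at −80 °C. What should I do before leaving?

Freeze the filtrates. Mix each one, divide it among labelled low-binding tubes with room for expansion, and store them at −80 °C. On your return, thaw each tube once, extract its entire contents, and check the DNA yield before preparing libraries.

Freezing is a concern when mavirus must infect cells afterwards, because free particles reportedly lose infectivity. Living stocks are therefore banked as cloned host cells carrying the integrated virophage. Your samples are all going into DNA extraction, and sequencing does not require infectious particles, so ordinary frozen aliquots will serve.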